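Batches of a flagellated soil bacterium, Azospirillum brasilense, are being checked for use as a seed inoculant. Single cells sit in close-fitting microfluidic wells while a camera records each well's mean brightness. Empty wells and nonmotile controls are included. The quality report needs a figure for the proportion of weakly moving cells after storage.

Movement changes brightness, so a trace's standard deviation, divided by an empty well's, measures motion relative to noise.

Suppose a confined cell spends a fraction q of the recording at low amplitude a and the remainder at high amplitude b. If both states have similar mean brightness, their variances average, giving a whole-recording score R:

R² ≈ qa² + (1 − q)b².

Thus a cell fully capable of reaching b scores low whenever quiet spells dominate its recording. Long spells can even produce two reproducible peaks from identical cells.

We therefore need to resolve the spells. Calculate M(t) = SD(window)/SD(empty well) in sliding windows of about five seconds. Pool cells equally and, if two modes emerge, fit two Gaussians. Their weighted densities cross where both states are equally probable, so a cell's share of windows below that point estimates q.

Averaging q gives time spent slow. Counting cells with q near one gives the persistently slow proportion that the report needs. State the duration, and treat that proportion as an upper bound if it keeps falling with longer recordings.

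Switching cannot be assumed for this organism and well shape, so check whether individual traces visit both levels. If none do, R suffices.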